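A single disulfide bond holds a rabeprazole-type probe on its protein target. Free thiol groups on a neighboring subunit can attack that bond and take the probe, so a gel shows labeling on the wrong protein. The general difficulty is that we see a tag's final address and assume that it was also the first. Now try a problem from histology.

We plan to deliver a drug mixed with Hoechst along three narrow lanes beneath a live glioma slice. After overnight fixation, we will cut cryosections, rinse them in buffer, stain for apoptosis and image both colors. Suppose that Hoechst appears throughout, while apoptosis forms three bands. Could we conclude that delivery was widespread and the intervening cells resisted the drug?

That argument trusts a reversibly bound marker to hold its position during processing. Such markers can pass to fresh binding sites, making bystanders look like original recipients. Here the lane nuclei correspond to the true target, and those between lanes to its neighbor. We might call cells resistant when they received very little drug.

Hoechst can indeed keep its pattern through fixation and sectioning, only to reach every nucleus on wetting. Residual dye moving through permeable cells is probably responsible, so the resemblance to the probe isn't chemical. Before concluding anything, image an air-dried section with no buffer or mountant, and check that its bands match the lane spacing. Immunostain afterward, register the images by tissue landmarks, never by the apoptosis itself, and transfer the lane positions from the dry image.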